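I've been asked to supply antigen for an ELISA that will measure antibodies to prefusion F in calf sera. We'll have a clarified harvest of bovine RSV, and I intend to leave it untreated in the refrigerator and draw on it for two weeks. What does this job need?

Untreated needn't mean intact. Vero-grown human RSV A2 loses nearly all its prefusion F within three refrigerated days. Whether bovine virus does is unknown to me, so I'll check. I'll skip sonication and, using antibodies that recognize bovine F, measure the prefusion-to-total F ratio at harvest and on days one and three. A low start means changing the harvest. If it holds, refrigeration covers that period. If it falls, I'll use virus on harvest day, or first try fixing it fresh, titrating around 0.05% formaldehyde at 25 °C for 24 hours.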